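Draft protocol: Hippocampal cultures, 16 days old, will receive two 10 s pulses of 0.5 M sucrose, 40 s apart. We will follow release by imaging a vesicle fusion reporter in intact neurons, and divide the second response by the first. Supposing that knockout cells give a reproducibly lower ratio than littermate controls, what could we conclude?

Comments: The second response is read from cells that have already had an osmotic shock, and a treatment that reaches the detection step can imitate a biological change. The drug curcumin, for instance, somehow dims the tracer DiD in emulsion droplets, which can pass for reduced uptake by cells.

Under whole-cell voltage clamp, sucrose can do something comparable by raising the access resistance between pipette and cell, which shrinks the second current. That error requires a signal carried through a pipette. Your cells are intact and your signal is light, so it cannot arise. A lower ratio would support reduced recovery of sucrose-evoked release in the knockout. Proceed as drafted.

1. Image both genotypes with the same settings and timing.
2. Calculate each cell's ratio of second to first response.
3. Report the difference in recovery at 40 s.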